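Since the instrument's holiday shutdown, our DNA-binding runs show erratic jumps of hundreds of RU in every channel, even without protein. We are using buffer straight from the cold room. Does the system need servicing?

Probably not. Cold buffer releases dissolved air as it warms inside the instrument, and the bubbles cause just this sort of jump in every channel. Make fresh buffer, bring it to room temperature, filter at 0.22 µm and degas for 15 to 20 minutes, adding detergent afterwards. Prime three times, then run buffer for 30 minutes and try several blank injections. A quiet trace means you can carry on.

If the jumps persist, check these in order:

- Air may still be entering or trapped in the lines. Make sure the inlet is submerged and the fittings are tight, then prime again.
- Salt deposits or microbial growth may have built up during the shutdown. Dock a maintenance chip, run the manufacturer's desorb and sanitise routines, and leave buffer flowing overnight.
- A chip left docked may have dried out or be sealing badly. Redock it, then try another.

Call the engineer if the system check still fails after cleaning, or if you see leaks, a degasser error or unstable temperature. Send them the report and a buffer-only trace.

Repeat the affected runs, as reference subtraction won't reliably remove bubble artefacts. In future, set out the next day's buffer the evening before, and warm and spin samples before loading.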